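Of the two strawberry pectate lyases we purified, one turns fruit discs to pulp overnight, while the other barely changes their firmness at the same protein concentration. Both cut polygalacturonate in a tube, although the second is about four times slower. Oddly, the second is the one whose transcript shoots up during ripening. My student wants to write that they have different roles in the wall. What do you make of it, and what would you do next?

Different roles are plausible, but so far you've shown only that the enzymes differ in macerating ability under one set of conditions. At equal protein, the second supplies a quarter of the activity, which alone could separate pulp from slight softening. Its expression isn't at odds with that, since ripening takes days and needs only limited pectin cleavage.

I'd first assay both from about pH 3.8 to 10. Related pectate lyases can have very different optima, so your buffer may simply suit the first better. If the optima differ, test discs at each, with a buffer-only control for each pH.

Then repeat the discs at equal activity, measured in the disc buffer, with a series reaching about 20 times the second enzyme's present dose. Use white fruit for low background softening, include buffer and boiled enzyme controls, and measure firmness and released uronic acid at 2, 6 and 24 hours. Assay the bathing liquid afterwards too, because the second enzyme may not last overnight. If the curves coincide, the difference is mostly potency at that pH.

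If the gap persists, compare them at a few calcium levels and the acidic pH of the fruit wall, then on pectins of differing methylesterification and walls from green and ripe fruit. The ripening enzyme may need pectin methylesterase to act first, which a pretreatment would test.

A claim about roles needs evidence from the fruit, most quickly by transient silencing of each gene. For now, your student could write that "the enzymes differ in expression pattern and in their capacity to macerate fruit tissue at the pH tested, raising the possibility of distinct functions."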